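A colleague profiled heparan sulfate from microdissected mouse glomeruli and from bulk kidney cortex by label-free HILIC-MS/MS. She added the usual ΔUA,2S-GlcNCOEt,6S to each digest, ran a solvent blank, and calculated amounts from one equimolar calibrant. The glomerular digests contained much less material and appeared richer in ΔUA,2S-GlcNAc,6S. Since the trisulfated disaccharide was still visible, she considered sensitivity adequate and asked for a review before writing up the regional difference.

A constant spike contributes the same background however little sample is present, and the analyte most like it is the likeliest recipient. Here that is ΔUA,2S-GlcNAc,6S, so the enrichment is not yet established. The solvent blank lacked internal standard and could not reveal this. Nor does the trisulfated peak settle matters, since the affected analyte's floor can be about an order of magnitude higher. That gap is not well characterised and needs checking locally.

She should run replicate spike-only blanks on a clean system, then change the spike level to see whether the peak follows. She should also dilute cortex digest to glomerular levels while holding the spike constant. If cortex starts to resemble glomeruli, background is the likely explanation.

Using analyte-to-standard area ratios, R, and blanks at the original spike and lot, she can recalculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

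The calibrant must sit well above background, and the values remain semi-quantitative. Ratios within 3.3 blank standard deviations of the blank mean should be listed as not detected. A repeat may need less spike or another lot.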